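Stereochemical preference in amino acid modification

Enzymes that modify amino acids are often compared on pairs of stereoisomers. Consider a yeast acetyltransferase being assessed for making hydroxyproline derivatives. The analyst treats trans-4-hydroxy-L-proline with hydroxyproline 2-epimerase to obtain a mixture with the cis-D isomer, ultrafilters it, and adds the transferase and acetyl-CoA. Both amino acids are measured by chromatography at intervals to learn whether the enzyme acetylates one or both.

Conventionally, each declining peak is scored as a substrate, but this fails if epimerase survives filtration. The rejected isomer then converts into the accepted one, and both disappear. Specificity must therefore rest on products. The analyst resolves and identifies the acetylated isomers from early samples onward, since one product from two declining peaks suggests interconversion. The filtrate is also challenged with fresh trans isomer, without transferase, for the assay's duration. Any epimerisation calls for further purification and retesting. An isomer counts as accepted only when it yields its product in a reaction demonstrably free of interconversion.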